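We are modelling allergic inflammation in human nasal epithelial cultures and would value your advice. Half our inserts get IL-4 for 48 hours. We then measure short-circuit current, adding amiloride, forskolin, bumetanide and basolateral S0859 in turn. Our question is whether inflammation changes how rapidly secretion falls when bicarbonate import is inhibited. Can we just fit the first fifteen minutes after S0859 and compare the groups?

The IL-4 is what catches my eye, because it can increase calcium-activated chloride currents roughly tenfold. In bronchial cultures, S0859 appears to activate those channels briefly before current declines. A larger rise after IL-4 could pass for slower inhibition. The mechanism is tentative, so test your nasal cells directly.

1. Separately for treated and untreated inserts, add CFTRinh-172 before forskolin and compare S0859 with vehicle. Measure any rise's height, duration and endpoint.

2. Titrate apical CaCCinh-A01 to the lowest exposure that abolishes it. Use the blocker only if suppression is complete and cAMP-stimulated current stays intact in both groups.

3. Fit I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A. Start after mixing if suppression worked, or otherwise after the longer of the two transients.

4. If you prefer subtraction, use each group's own baseline-corrected control, and only if it recovers to baseline. A control that sinks lower contains real inhibition.

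5. Confirm that the apparent τ survives a later start. If the rise obscures most of the fall, compare late plateaus instead.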